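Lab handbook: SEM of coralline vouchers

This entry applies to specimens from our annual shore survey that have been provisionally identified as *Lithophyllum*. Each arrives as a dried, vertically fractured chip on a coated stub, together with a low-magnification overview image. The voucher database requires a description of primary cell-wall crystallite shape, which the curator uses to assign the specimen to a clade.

1. Locate the basal hypothallus, or a secondary hypothallus covering an old conceptacle, because rhomboidal plates are most regular there.
2. Image the outermost wall face-on between neighbouring filaments, because edge-on plates mimic rods.
3. Score several cells and log the tissue, so that comparisons use matching tissue.
4. Never enter "granular" from the perithallus or epithallus alone, because both often look irregular in specimens that have rhomboids.
5. Verify the tissue contrast on a sequenced voucher, because not every laboratory finds it.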